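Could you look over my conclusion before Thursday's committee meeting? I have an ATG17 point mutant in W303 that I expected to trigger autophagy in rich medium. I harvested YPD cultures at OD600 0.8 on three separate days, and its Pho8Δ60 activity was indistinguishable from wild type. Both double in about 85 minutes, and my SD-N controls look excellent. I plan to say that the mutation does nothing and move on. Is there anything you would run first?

Arrest both strains with 200 mM hydroxyurea for four to eight hours and measure again. At your growth rate, activated Pho8Δ60 is diluted so quickly that cells hold only around two hours' worth, and real induction can vanish into background. Having the same doubling time just means that both signals are squeezed toward that background. Your SD-N cells largely stopped dividing, so they kept what they made. Hydroxyurea gives fed cells a similar chance without shutting off TORC1. Rapamycin won't do, as it would induce autophagy in both strains.

The night before, start at least three cultures of each at 30 °C, thin enough to stay in log phase. Add a set in synthetic medium if you can, since cells grow more slowly there and the evidence is strongest.

In the morning, bring them to OD600 0.3, save a starting sample, and split each into three flasks. Make up 2 M hydroxyurea fresh in the same medium and add 10 mL per 90 mL of culture in the first flask. Give the second plain medium and keep diluting it to maintain log phase. Wash the third into SD-N for four hours.

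Read ODs all day to see that the drug slows growth. Pellet 15–20 OD units from the first two flasks at four and eight hours, scaling volumes accordingly, and express activity per milligram of protein. You are looking for the arrested mutant to pull away from a steady wild type. Should wild type also increase, drug stress has muddied the comparison.

If it is positive, blot for phospho-Thr737 Sch9 against starved samples to verify TORC1 activity. The signal should disappear when you delete ATG17 and survive deleting ATG19. Don't read Atg11 dependence as selectivity, because fed bulk autophagy uses it too. Finally, use electron microscopy to look for autophagic bodies in a drug-free pep4Δ version of your mutant.

The precedent is just one overactive Atg13 allele, and dilution wasn't measured directly. Arrested cells also gain mass, so avoid quoting absolute rates. On Thursday, say "inconclusive" unless you have the arrest result.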